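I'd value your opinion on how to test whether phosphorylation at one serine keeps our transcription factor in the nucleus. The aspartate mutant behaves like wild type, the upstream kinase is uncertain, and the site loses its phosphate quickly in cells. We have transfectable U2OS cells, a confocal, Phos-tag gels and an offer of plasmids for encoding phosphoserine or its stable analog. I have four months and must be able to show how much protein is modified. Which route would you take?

I'd make the stable analog (nhpSer) protein in E. coli and deliver it into U2OS cells, provided your factor can be purified. You can then measure modification beforehand, without knowing the kinase. Encoded phosphoserine would be dephosphorylated, and the aspartate result is inconclusive because aspartate often mimics phosphate poorly.

1. In month one, check that the plasmids include the bacterial nhpSer biosynthesis pathway, get the matching serC knockout strain, and trial expression and delivery. Meanwhile, transfect wild type and the alanine mutant, and compare nuclear and cytoplasmic fractions on Phos-tag with phosphatase inhibitors present.
2. In month two, purify fluorescently labeled serine, alanine and nhpSer versions, using a C-terminal affinity tag to exclude truncations. Quantify modification on Phos-tag with and without lambda phosphatase, which nhpSer resists, and confirm by mass spectrometry. The nhpSer band can run well above phosphoserine and spread on long runs, so start with a short run and image the whole gel.
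3. In month three, electroporate or microinject them and measure nuclear to cytoplasmic ratios at matched brightness in three independent experiments. Photobleach the cytoplasm repeatedly and follow nuclear loss to distinguish retention from faster import.
4. Keep month four for repeats and checking modification in recovered protein.

If purification fails by week six, try encoding nhpSer directly in cells, though competing phosphoserine and low yields may require an engineered line. Your safest fallback is wild type versus alanine after brief phosphatase inhibition, since nhpSer can also be an imperfect mimic.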